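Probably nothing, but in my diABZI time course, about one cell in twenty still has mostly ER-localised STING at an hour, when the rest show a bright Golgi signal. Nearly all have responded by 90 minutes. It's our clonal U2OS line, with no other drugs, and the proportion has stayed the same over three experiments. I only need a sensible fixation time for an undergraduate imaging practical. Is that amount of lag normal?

Yes, that is normal. Even clonal cells vary in STING expression and trafficking speed, and a steady 5% that catch up by 90 minutes needs no troubleshooting.

I'd fix at 60 minutes, alongside a vehicle control, since you already have a bright Golgi signal and the few stragglers give students something to score. If you prefer nearly every cell to have responded, use 90 minutes, though some STING may have moved on into puncta by then.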